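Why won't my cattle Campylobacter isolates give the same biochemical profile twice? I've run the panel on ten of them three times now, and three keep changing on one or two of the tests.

Most likely the inoculum varies between runs, tipping those three isolates either side of a borderline result. With seven holding steady, the panel itself is probably sound. These are the causes I'd consider, in order:

- Inoculum density and age strongly affect glycine, salt and H2S tests. Use 48-hour growth at a fixed turbidity (McFarland 1 is reasonable unless your method specifies otherwise) and a measured volume, since old cultures turn coccoid and grow poorly.
- The three may be mixed, as cattle samples can carry C. fetus alongside C. sputorum, C. hyointestinalis or Arcobacter. Purify twice from single colonies, especially if catalase or aerobic growth is changing.
- Marginal growth can give false negatives. Use fresh media from one batch, a reliable microaerobic atmosphere at 37 °C and a fixed reading time, and only score runs with a good growth control.

To separate these, test three purified colonies from each troublesome isolate in duplicate, alongside a reference strain. Colonies that consistently differ suggest a mixture, disagreeing duplicates suggest technique or a borderline trait, and a wrong reference result points to media or atmosphere. Freeze the purified stocks and start each run from them.

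Some C. fetus strains really are borderline on 1% glycine. If it's H2S in cysteine medium that changes, read the strips at five days as well as three, since some C. fetus venerealis biovar intermedius isolates are slow to blacken them. If a result still flips, record it as variable and use MALDI or PCR for species, or sequencing for subspecies.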